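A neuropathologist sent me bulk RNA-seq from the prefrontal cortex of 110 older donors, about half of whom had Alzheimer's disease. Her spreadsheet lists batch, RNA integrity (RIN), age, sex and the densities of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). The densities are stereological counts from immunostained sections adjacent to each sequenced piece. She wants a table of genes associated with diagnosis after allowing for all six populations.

An OPC covariate deserves a moment's thought about its source. When it is inferred from BRETIGEA markers in bulk cortex, the underlying genes hardly correlate, and the estimate changes with the selection. In that setting I would check marker correlations, resample the markers and expect to retain only the other five types.

These densities came from counting cells under a microscope. No marker expression was combined into a score, so that reason for dropping OPCs is absent. I will use all six as requested.

After filtering weakly expressed genes and normalizing library sizes, I will run limma-voom with:

`~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial + OPC`

Densities are not forced to sum to one, so I need no reference type. I will make my usual checks for outliers and collinearity, then send her the diagnosis log fold changes and false discovery rates. The unadjusted results will go alongside them so she can see which differences depend on composition.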